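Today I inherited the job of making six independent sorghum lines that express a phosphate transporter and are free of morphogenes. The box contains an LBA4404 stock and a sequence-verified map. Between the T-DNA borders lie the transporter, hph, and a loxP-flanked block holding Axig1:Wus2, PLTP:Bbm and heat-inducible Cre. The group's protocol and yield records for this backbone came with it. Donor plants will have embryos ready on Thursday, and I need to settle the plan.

Axig1 on Wus2 makes me pause. That weak promoter is a concern when morphogenes and trait arrive in separate cultures, because trait-only cells then rely on WUS from their neighbours. For that job I would want PLTP:Wus2.

My map, however, puts everything on one T-DNA. The cell that receives the transporter makes its own WUS, and Cre removes the morphogenes afterwards. Axig1 suits this arrangement, so I will use the vector as supplied.

1. I will take the rate of independent, fully excised events per embryo from the group's records, divide six by it and double the answer for batch variation.
2. I will grow the stock and suspend it at the protocol's density with acetosyringone.
3. On Thursday I will isolate 1.5–2 mm embryos and infect them, keeping some uninfected to confirm that selection works.
4. I will co-cultivate in darkness, then rest the embryos on medium that suppresses Agrobacterium, watching for somatic embryos.
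5. Once those have formed, I will give the established heat treatment to induce Cre, since retained morphogenes can disturb plant development.
6. I will mature the tissue on hygromycin and root the shoots, recording which embryo each came from.
7. I will run PCR for the transporter, hph, Wus2, Bbm, Cre and the excision junction. Escapes and plants retaining any of the block will be discarded.
8. I will compare plants from the same embryo by adaptor-ligation PCR of their T-DNA junctions, including wild-type DNA to identify background bands. Matching plants will count as one event.
9. I will confirm transporter expression in the keepers and use this batch's yield to decide whether I need more embryos.

Nothing needs recloning, so I can streak the strain today.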